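When does a weak signal mean that little is there? Cell biologists trace protrusions with the membrane dye DiI, yet it can fill poorly the fine tubules induced by an overexpressed protein, possibly through uneven partitioning among membranes. The tubules then seem fewer and shorter than they are.

Genome analysts locate sites for paired transcription factors by seeking two copies of the single protein's favourite sequence. When the proteins sit very close, one half can favour quite different bases, and an abundant site escapes the search. Both methods turn a difference in kind into an apparent difference in amount.

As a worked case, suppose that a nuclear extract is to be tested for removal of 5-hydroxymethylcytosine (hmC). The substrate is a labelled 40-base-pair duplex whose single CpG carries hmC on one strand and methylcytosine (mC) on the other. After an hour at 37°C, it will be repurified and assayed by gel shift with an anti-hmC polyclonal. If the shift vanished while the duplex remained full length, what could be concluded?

Disappearance is here inferred from one detector's silence, which can follow any change in the features it needs. The antibody corresponds to the dye or search pattern, and hmC with an altered partner to the unusual tubule or site. Should the extract replace mC with plain C, untouched hmC might be scored as removed.

The parallels only raise this possibility. Its support is that one polyclonal, on short probes, binds hmC/mC and hmC/hmC but barely hmC/C, even at high concentration. The mechanism is unknown, and since mC/mC is also barely bound, cross-reactivity testing misses it.

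The result would therefore show only a loss of recognition. To go further, titrate the antibody against matched hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C duplexes, starting with 0.75 nM probe and dilutions of 1:100 and 1:200. Then fully denature treated and untreated substrate, purify the originally hydroxymethylated strand away from its partner to prevent reannealing, and immunoprecipitate it from both, with IgG controls. If hmC survives, its strand should be recovered equally from each.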